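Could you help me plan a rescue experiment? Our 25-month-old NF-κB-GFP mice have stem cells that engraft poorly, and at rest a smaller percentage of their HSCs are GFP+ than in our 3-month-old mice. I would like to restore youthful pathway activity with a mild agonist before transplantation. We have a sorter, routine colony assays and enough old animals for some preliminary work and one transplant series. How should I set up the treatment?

Measure endogenous NF-κB activity in fresh cells before choosing a drug, because you may be about to push the pathway the wrong way. The GFP+ percentage can drop with age even as basal signaling climbs. Low, persistent activity may never make detectable GFP, while strongly activated old HSCs may differentiate and stop being counted. An agonist could worsen that loss.

1. At both ages, assay phospho-p65 (Ser536) in pooled lineage-negative Sca-1+ c-Kit+ (LSK) cells. In HSCs, measure Il6 mRNA and surface IL-6R and TLR4. These results set the direction of treatment.

2. Reopen your flow files and score GFP in CD150+ CD34− LSK stem cells and CD34+ LSK progenitors for each animal. If stem cells lag behind progenitors only in old mice, selective exit is plausible.

3. Confirm that the aged reporter works. Split LSK cells between plain medium and 200 ng/ml LPS plus 1 µg/ml Pam3CSK4 for eight hours. Expect more than half to turn green. A weak response raises the possibility of silencing or a signaling defect.

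4. Find out what positive cells can still do. For each age, put 500 GFP+ and 500 GFP− HSCs into separate methylcellulose cultures, and replate 5,000 cells twelve days later. The deficit is 1 − (secondary colonies from GFP+ cells / secondary colonies from GFP− cells). Young cells may show a deficit too, so look for a larger one in old cells.

5. Choose the treatment. If endogenous activity is higher, induction is preserved and the old deficit is larger, drop the agonist and consider testing inhibition against vehicle. Your original rationale holds only if endogenous activity is lower.

The reversal is known from a single reporter line, and neither explanation has been shown directly. These checks will tell you whether it applies to your mice, but demonstrating exit would take fate tracing.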